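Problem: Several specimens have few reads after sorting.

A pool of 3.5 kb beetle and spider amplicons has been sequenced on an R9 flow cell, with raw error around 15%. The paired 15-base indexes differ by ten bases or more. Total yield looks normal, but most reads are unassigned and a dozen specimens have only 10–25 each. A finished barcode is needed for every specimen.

**Likely cause:** Sequencing errors leave many indexes unrecognisable. Raising the tolerance to four edits looks like a cure because counts rise sharply. However, it can admit other specimens' reads and leave the polished barcodes with around ten times as many errors.

**Remedy:** Keep the limit at two edits and insist on a match at both ends. Recount after quality and length filtering. Try three edits only for specimens with fewer than 30 reads, and resequence any that remain short, loading enough to retain 100 or more. Before building each consensus, cluster the reads and look for other taxa from the pool.

**Verification:** Rebuild a few well-covered barcodes from repeated random subsamples at several depths and score them against independent references. Sequence further if error is still declining at your target depth. These edit limits have not been widely validated, so also sort at several tolerances and stay below the one where the share of wrong taxa or unused index pairs jumps.

**Prevention:** If losses remain heavy, consider 20–30-base indexes with wider separation.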